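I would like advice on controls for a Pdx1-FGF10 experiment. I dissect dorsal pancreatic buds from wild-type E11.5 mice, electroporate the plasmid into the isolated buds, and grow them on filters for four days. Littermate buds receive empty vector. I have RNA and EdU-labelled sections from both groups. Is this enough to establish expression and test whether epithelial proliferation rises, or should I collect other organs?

Your controls are suitable. Extra organs matter when a whole embryo carries this construct, because FGF10 can apparently sustain early lung cells with weak Pdx1 activity, making every lobe worth sampling. Your plasmid enters only after the pancreatic bud is isolated, so no lung ever receives it.

Confirm expression by transgene-specific RT-PCR on DNase-treated RNA, including reactions without reverse transcriptase to detect leftover plasmid. Then count the EdU-positive fraction of epithelial cells blind to treatment and compare it with empty vector, treating each bud as one replicate and accounting for litter.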